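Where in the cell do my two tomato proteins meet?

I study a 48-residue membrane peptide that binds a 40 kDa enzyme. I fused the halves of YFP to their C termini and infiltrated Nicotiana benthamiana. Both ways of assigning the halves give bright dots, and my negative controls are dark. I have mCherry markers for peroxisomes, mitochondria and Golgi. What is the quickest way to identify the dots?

Most people would put the smaller half, cYFP, on the peptide and run only that pairing against the markers. But even cYFP, at about 9 kDa, outweighs your peptide. Either half can cover a targeting signal while still fluorescing, so your two sets of dots may be different organelles.

Infiltrate both pairings with each marker, making six mixes, plus negative and single-fluorophore controls. Use each strain at OD600 0.1 and image live on day three. Score the pairings separately over three experiments, using Pearson and thresholded Manders coefficients from about ten regions, with Costes randomization.

Next, move the peptide's tag to its N terminus and repeat. Titrate the inoculum too, because extra protein can spill into other compartments or aggregate. Image each protein alone with full-length YFP to see where it goes without its partner.

If the patterns differ, report them all. Mutate the suspected targeting signal with the tag at the opposite end: losing the same organelle supports masking. Seek confirmation by immunolocalizing untagged peptide, and never rule out an organelle from one arrangement.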